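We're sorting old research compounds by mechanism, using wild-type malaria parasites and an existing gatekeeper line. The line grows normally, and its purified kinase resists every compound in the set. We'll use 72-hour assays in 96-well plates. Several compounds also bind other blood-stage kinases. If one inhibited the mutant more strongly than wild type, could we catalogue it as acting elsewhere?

You would be judging an altered component by an endpoint that other components can support. Wherever a second route keeps an outcome going, the first looks less important than it is. A plant immune receptor, for instance, can still pull down a partner after its recognition domain is deleted, because the rest of the protein sustains the association.

Your line's growth may likewise rest on something else. A gatekeeper mutant can be half as active yet grow well, probably by depending more on another kinase. A compound hitting both could then be more potent against the mutant, and you might misfile one that works through the intended target in wild type. That explanation rests on drug responses for a single kinase.

Before cataloguing, compare the enzymes on a separate substrate without inhibitor, since autophosphorylation can hide a defect. Add three curves for each line: a selective inhibitor of the likeliest backup, a target inhibitor that spares that backup and that the mutant enzyme resists, and an unrelated drug. If only the first shows hypersensitivity, compensation is supported, and your compound should be entered as "target unresolved".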